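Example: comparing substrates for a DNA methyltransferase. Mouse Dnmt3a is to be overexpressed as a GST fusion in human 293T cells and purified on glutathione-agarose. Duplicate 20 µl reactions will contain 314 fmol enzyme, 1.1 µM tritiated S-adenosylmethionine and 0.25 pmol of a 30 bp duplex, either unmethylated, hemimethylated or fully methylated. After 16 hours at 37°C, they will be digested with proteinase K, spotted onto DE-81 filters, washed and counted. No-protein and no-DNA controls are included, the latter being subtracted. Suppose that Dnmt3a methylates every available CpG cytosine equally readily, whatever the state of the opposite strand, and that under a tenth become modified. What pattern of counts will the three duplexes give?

The filters retain DNA, so the counts measure newly added methyl groups, and existing methyl groups are invisible. Assuming the duplexes share a sequence with n CpG sites, the unmethylated form offers 2n acceptor cytosines, the hemimethylated form n, and the fully methylated form none. With under a tenth modified, acceptors are barely depleted, and the 22 pmol of S-adenosylmethionine is in large excess.

One concern is that human DNMT1 could accompany the fusion through purification and label DNA over 16 hours. Neither control would reveal this, and DNMT1 would preferentially inflate the hemimethylated signal. To erase the expected difference, however, it would have to contribute as many counts on that duplex as Dnmt3a itself. Although DNMT1 is the faster enzyme, it is untagged and should be a trace component beside an overexpressed, affinity-purified protein, so that much activity is unlikely after proper washing. A catalytically inactive Dnmt3a preparation would measure any contribution.

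The expected background-subtracted counts are therefore about 2:1:0 for unmethylated, hemimethylated and fully methylated DNA. Slight non-CpG methylation may lift the last just above background. The twofold difference reflects the number of available cytosines and implies no preference for unmethylated sites.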